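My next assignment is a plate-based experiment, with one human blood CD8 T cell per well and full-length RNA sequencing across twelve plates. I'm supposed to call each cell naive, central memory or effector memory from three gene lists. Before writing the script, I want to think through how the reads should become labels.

Reads track transcript abundance, and a few genes tower over the rest, in wells as in droplets. Seurat's top control bin consequently mixes very unequal genes. In blood cells, that offsets each list differently, so my three states could collapse into one.

Adjusted Neighborhood Scoring labels T cell states better. Each marker gets 100 controls matched to its average expression, and markers among the 50 most expressed genes are left out. I'll pool all twelve plates, average the marker-minus-control differences for each list, and label each well by its largest result.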